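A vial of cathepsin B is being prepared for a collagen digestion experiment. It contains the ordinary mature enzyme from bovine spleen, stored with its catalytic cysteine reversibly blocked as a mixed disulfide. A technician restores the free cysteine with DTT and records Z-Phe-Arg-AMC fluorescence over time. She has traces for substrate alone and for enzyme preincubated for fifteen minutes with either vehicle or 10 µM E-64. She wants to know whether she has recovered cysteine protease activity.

The initial fluorescence slope is the sum of background and the contributions of every enzyme that cleaves the substrate. An inhibitor separates those contributions only if we know which enzymes it stops.

Let B be the background slope, C the contribution from cysteine cathepsin, and X the contribution from proteases unaffected by E-64. The vehicle slope is V = B + C + X. If a fraction f of the cathepsin activity survives inhibition, the inhibited slope is I = B + fC + X. Residual activity is therefore R = (I − B)/(V − B) = (fC + X)/(C + X).

A large R can thus arise from either resistance or contamination. This ambiguity matters when a cysteine is engineered into a naturally inactive paralog. Its other substitutions may weaken inhibitor binding, so f is unknown. Rescue must then be judged against the matched inactive parent, immediately after brief activation in case the enzyme digests itself.

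This vial, however, holds ordinary bovine cathepsin B. DTT has merely removed a chemical cap from a normal active site. We can take f as approximately zero, giving R ≈ X/(C + X), and use the standard test.

1. Confirm that the wells shared the same buffer, DTT, substrate, and solvent concentrations. The equal preincubations already account for activity lost while standing.

2. Fit the early linear portion of each trace to obtain B, V, and I.

3. Check that V clearly and reproducibly exceeds B, since a ratio of two background signals is meaningless.

4. Calculate R and require it to be near zero.

If both conditions hold, she can report recovered cysteine protease activity, although E-64 alone does not distinguish cathepsin B from its close relatives. If substantial activity remains, she should repeat with fresh inhibitor and then look for a contaminating protease.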